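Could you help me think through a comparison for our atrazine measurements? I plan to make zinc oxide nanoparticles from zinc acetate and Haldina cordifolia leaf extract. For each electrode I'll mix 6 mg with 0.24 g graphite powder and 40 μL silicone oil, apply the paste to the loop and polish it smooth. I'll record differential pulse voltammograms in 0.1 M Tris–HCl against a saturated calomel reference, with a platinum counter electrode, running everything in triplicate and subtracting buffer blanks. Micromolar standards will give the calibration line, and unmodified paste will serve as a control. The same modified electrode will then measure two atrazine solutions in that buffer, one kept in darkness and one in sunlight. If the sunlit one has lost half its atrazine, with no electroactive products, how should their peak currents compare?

The peak current should follow the remaining atrazine, so the question is whether anything else changes between your two readings. Hand-mixed, polished pastes can differ appreciably in active area and exposed zinc oxide, and a twofold difference in sensitivity could hide or mimic your whole effect. However, you are measuring both solutions on the same electrode, so its sensitivity cancels in the ratio. Variation between electrodes matters only if you convert currents to concentrations using another electrode's calibration.

That surface could also change between scans, since atrazine is moderately hydrophobic and may linger in the oily paste. Carryover or fouling would have to shift the response by tens of percent to obscure a halving. That is unlikely over a few rinsed scans at micromolar levels, and your blanks and repeat scans would reveal it. Keep the immersion time before each scan equal, and let the sunlit solution return to the same temperature as the dark one.

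With the same buffer and no electroactive products, expect the sunlit solution to give about half the blank-subtracted peak current of the dark one, at essentially the same potential. This assumes that your standards give a clear atrazine peak and that both concentrations lie within the linear range. If the calibration has an appreciable intercept, it is the current minus that intercept that halves.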